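What else is my detector counting? I've been reading about bacteria in brown wood hydrolysate, whose growth is judged by how much light the culture blocks. The cells also lighten the broth, so fading offsets cloudiness and growth reads low.

In frozen leaves, photosystem II emits a long spectral tail beneath photosystem I's band, inflating estimates of energy transfer between them. Moving to ever longer wavelengths doesn't escape it. Both measurements credit one source with the behaviour of two.

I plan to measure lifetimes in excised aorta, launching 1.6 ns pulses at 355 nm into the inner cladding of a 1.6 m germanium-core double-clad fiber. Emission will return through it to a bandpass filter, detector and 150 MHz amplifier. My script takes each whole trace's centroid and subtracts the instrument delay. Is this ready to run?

I too have a second material under illumination, and any light it adds will be counted. The fiber is my broth, and like the leaf's tail, its glow defeats filtering. The difference is timing: with a cladding launch, it comes mainly from the launch end, about 16 ns ahead of the tissue emission. A 10% share would shorten my lifetime by roughly 1.6 ns.

So the script needs a time gate. I'll compare saline with tissue, open the gate in the valley before the tissue pulse, and keep the whole rise plus five to seven lifetimes. I'll calibrate the delay with a known dye, and run once saline is flat inside the gate.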